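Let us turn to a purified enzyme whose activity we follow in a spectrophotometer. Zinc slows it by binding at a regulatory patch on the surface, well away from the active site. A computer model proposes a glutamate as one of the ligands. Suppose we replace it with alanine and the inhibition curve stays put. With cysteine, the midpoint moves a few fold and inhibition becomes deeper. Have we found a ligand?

The cysteine curve is tempting, but think about what we installed. A thiol can make its own contact with zinc, even where glutamate made none. Adding a lysine mutant would settle little, because charge acts across space.

Alanine asked whether inhibition needs the original side chain, and the answer was no. So we doubt the model, mutate the neighbouring candidates and try to solve the structure with zinc bound. A real ligand can sometimes be spared, and laboratories report mixed outcomes, so make those checks on your own enzyme before deciding.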